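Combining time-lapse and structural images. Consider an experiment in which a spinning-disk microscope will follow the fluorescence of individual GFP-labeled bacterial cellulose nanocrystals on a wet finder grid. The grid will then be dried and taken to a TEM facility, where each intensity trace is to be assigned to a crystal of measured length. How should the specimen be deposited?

Use 1% gelatin, which limits clumping and allows crystals to be relocated. Crystals applied in water move and tend to aggregate before TEM, while drying them beforehand severely dims them. Drying may displace weakly bound crystals, or their protein coating may grip certain grids poorly.

Combine the suspension (0.002 mg/mL) and 2% food-grade gelatin in equal masses, heat at 45 °C for 15 minutes, and cool to room temperature. Settle 5 µL on the grid for 2 minutes and blot. Record traces within the openings, then dry the grid for transport.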